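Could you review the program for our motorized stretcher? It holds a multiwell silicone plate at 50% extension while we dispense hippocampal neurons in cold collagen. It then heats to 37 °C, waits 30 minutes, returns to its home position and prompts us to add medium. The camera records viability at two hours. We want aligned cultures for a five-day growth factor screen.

Move the return command ahead of heating, to about five minutes after dispensing at room temperature, when fibrils are just emerging. Load wells together so that their holds match, and run the 30-minute warm step afterwards.

A motor compresses set collagen just as a manual clamp does. That can kill most neurons by day 3, although your camera would show round, live cells at two hours. Reducing travel alone is an untested remedy. The latest safe release is also unknown, so confirm day 3 survival against an unstretched plate before screening.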